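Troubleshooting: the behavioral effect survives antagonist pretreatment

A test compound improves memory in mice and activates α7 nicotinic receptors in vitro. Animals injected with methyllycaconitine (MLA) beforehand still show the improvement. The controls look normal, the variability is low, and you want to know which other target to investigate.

Ruling out α7 now could discard the true mechanism. MLA enters the brain poorly, and even 10 mg/kg may occupy only about a sixth of mouse brain α7 receptors. Some agonists need so few receptors that this barely hinders them.

The remedy is to choose a blocker by measured brain occupancy. NS-6740, which desensitizes α7 with little channel opening, can approach saturation at 10 mg/kg subcutaneously. The MLA estimate is thinly supported and laboratories disagree, so check both drugs in about four separate mice per dose, using your behavioral route and timing.

Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract the binding left with excess MLA. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding).

Confirm that NS-6740 inhibits your compound's α7 currents and spares its other targets, then retest against a low, reliably effective compound dose. The blocker must stop a known α7 agonist without itself altering memory or exploration. Only then does a surviving effect count against α7 channel activation.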